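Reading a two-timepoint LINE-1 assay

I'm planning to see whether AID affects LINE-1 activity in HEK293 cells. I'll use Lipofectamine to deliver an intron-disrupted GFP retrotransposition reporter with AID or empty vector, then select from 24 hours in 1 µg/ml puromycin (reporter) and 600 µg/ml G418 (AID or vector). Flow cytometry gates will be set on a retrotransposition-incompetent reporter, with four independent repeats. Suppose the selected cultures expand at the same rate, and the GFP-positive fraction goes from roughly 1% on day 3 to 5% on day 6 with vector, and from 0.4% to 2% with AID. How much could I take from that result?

Your AID cultures sit at 40% of control on both days. They also gain 1.6 percentage points between readings against 4 for vector, which is again 40%. The shared fivefold rise is therefore what a steady proportional reduction would produce. With only 5% positive, you are far from running out of cells to convert, and equal expansion argues against general toxicity.

The two drugs do work at different speeds. Puromycin kills in roughly two to three days, while G418 often needs a week, so your day 3 population is incompletely selected. However, co-lipofected plasmids mostly enter the same cells, and any reporter-positive cells lacking AID would dilute the inhibition. Selection may contribute to the rise in both arms, but it is unlikely to create the gap.

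AID could also damage the reporter plasmid. Losing 60% of output by mutation would require about one inactivating hit per copy across several kilobases, mostly before day 3. At a rough 10^-5 to 10^-4 mutations per base per day, with only some being inactivating, that probably falls short. Continuing damage should also widen the gap, while extensive plasmid loss should weaken puromycin resistance and slow expansion. You would see neither. An early, fixed reduction in reporter expression remains possible, especially because cells carry many copies, but nothing here points to it.

You could reasonably conclude that overexpressed AID reduces LINE-1 reporter retrotransposition by about 60%, or 2.5-fold, in HEK293 cells, with the effect sustained through day 6. You could not infer an absolute insertion rate, the step affected, or what endogenous AID does in B cells. To establish specificity and begin on mechanism, run an intact GFP cassette in the same backbone and compare catalytically inactive AID. Unchanged ordinary GFP expression would argue strongly against a general plasmid effect.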